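When does a marker stop meaning what its name says? F4/80 routinely identifies mouse macrophages, but in brown fat during cold exposure it also labels an expanding population of dendritic cells. These probably account for most of the division attributed to macrophages. The staining is real, but the set of stained cells has changed with the circumstances.

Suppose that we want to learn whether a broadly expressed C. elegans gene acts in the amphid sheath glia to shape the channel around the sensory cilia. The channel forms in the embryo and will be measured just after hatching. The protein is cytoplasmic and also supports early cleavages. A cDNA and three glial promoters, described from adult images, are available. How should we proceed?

Each promoter is a label borrowed from other circumstances. It corresponds to F4/80, the glia to the macrophages, and embryonic life to the cold. Should additional cells express it while the channel forms, their effects would be booked to the glia, favouring a false claim of autonomy. Unlike stained cells, they cannot be separated out during analysis, so the driver itself must be clean.

These three promoters may be, but there is a nearby warning. The "excretory-specific" pgp-12 and glt-3 promoters are also active in other embryonic tissues, so rescue at hatching with either leaves the site of action open.

Screen a reporter for each exact fragment in whole embryos, up to the stage of scoring, and rescue with one confined to the sheath glia. Then test necessity by tagging the endogenous protein with ZF1 and expressing ZIF-1 from that driver. Use zif-1(gk117), because native ZIF-1 would remove this protein from early somatic cells, and verify normal hatching and channels in tagged animals without the driver.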